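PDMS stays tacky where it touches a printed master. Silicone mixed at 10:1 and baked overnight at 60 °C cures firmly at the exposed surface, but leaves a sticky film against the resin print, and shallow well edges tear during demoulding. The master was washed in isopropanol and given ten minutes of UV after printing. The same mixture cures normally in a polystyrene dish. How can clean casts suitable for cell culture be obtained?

The print is almost certainly inhibiting the cure. Residual photoinitiator and other resin components can poison the platinum catalyst, and ten minutes of UV is often too little to prevent this. The normal cure in polystyrene clears your mixture, and the torn edges are probably just undercured.

Remove all the sticky silicone, or start with a new print. Wash in fresh isopropanol, brushing the recesses, and dry completely. Give it another 30 to 60 minutes of UV, turning it to expose every face, then bake it to drive off residues. About two hours at 120 °C is a reasonable start for heat-tolerant resin. For ordinary resin, which may warp, try 24 to 48 hours at 60 °C. Use a ventilated oven with no PDMS curing in it.

Before a full pour, cure a little PDMS on a detailed area of the master. If it peels away dry, you're ready. If it is less tacky than before, bake the master longer or make a few throwaway casts, which draw out more inhibitor.

If tackiness persists, seal the master with a few micrometres of parylene C. Thin, fully dried acrylic lacquer is cheaper, though it can round off shallow features. Silane helps release but is an unreliable barrier. The fallback is a master machined from aluminium or acrylic, which is also the better choice if you need many casts. Demould once cool, with a little ethanol under the edge, and add slightly sloped walls and rounded corners if fully cured wells still tear.

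For culture, discard any tacky casts. Bake the good ones overnight off the master, soak in 70% ethanol for a few hours, rinse well in water and autoclave. Soak them overnight in medium and replace it before seeding. Resin residues can transfer even to casts that look clean, so compare cell survival in the first batch with PDMS cast against polystyrene before committing valuable cells.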